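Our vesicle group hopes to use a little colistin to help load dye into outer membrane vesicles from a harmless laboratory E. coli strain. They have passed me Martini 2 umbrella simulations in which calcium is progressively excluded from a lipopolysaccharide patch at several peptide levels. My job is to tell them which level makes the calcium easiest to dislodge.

Normally I'd rank the converged curves by steepness, but that could put them backwards. Calcium-starved headgroups can solidify in Martini 2, water included, and more colistin makes this happen with more calcium still present.

So I'll first average calcium, sugar and interfacial water densities over the last microsecond of each window, looking for pinpoints where there should be blur. I'll also see whether phosphate root mean square fluctuations fall below the unbiased, colistin-free value. My ranking will use only the range where every system keeps moving. Without one, I can't offer a ranking.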